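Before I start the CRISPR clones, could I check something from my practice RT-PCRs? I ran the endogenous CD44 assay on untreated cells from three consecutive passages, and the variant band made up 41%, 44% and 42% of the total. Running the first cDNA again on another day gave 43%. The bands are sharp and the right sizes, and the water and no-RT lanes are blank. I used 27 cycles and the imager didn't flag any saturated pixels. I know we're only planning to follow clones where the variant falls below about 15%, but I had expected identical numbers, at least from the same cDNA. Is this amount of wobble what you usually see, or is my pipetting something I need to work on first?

That amount of wobble is normal, and your pipetting looks fine. A range of 41% to 44% across three passages is tight for endpoint RT-PCR. Even the same cDNA won't give identical numbers, because amplification, staining and background subtraction all vary slightly, so 41% and 43% on different days is good agreement.

Your cutoff of about 15% is more than 25 percentage points below baseline, while your measurements span only three. With sharp bands, blank controls and no saturation, you can go ahead with the clones.

Keep the same RNA input, 27 cycles and method of measuring bands, and run parental cells alongside each batch. Aliquot some of your current cDNA now as a standing reference, so you can tell whether any later shift comes from the assay or the cells. Harvest at similar confluence too, since CD44 splicing can respond to growth conditions.

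When you make the clones, carry a few through with a nontargeting guide, because individual clones often differ more than passages of a mixed population do. Repeat anything near the cutoff, say 12% to 18%, from fresh RNA, and confirm the ones you keep by sequencing the edited locus.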